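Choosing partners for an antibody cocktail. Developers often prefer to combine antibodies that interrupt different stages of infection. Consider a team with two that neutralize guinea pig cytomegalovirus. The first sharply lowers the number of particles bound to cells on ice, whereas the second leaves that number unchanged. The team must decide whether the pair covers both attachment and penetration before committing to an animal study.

Both antibodies might act on attachment. Cold assays can miss the firm binding that follows tethering, so the second could still remove half the particles that cells would normally retain.

Expose cells to each antibody-virus mixture at 37°C for 20 minutes, then to virus-free medium with that antibody for 100. Compare total particles per cell with controls. Independently, use dual labeling to compare the fraction of capsids that have shed their envelope. Credit the second antibody with blocking penetration only if this fraction falls. How often cold assays mislead is unknown, so test each candidate.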